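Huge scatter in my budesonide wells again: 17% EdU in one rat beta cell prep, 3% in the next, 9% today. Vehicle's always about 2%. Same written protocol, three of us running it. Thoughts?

My first suspect is how the budesonide gets into the wells, since vehicle is steady and three people are dosing. It's poorly soluble in water, so concentrated intermediates in medium can precipitate. Make one 10 mM DMSO stock, dilute in DMSO to 1000 times the final dose, and freeze single-use aliquots. Mix into warm medium just before use.

Next is timing. Purified adult rat beta cells without serum can lose their glucocorticoid response by day 6 while looking healthy, so all start dosing on the same day, no later than day 3 after seeding. Fix the hours from dosing to labeling too, and label for 24 to 72 hours from at least three days after first dosing, when replication begins. Third is real variation between preps, because stressed cells can hold their baseline yet respond poorly. Match rat age and sex, digestion, plating density, recovery time, glucose and albumin or serum lot.

Today, check whether the three results track with operator, stock or culture age at first dose, and have one person rescore the images blind, counting only insulin-positive cells. That cheaply exposes scoring differences or dividing contaminants.

Then split one prep among all three of you, each running vehicle, your own budesonide dilution, a shared dilution and 10 µM harmine in triplicate. If only the personal dilutions disagree, it's dosing. If the shared one varies too, watch each other's handling. If everyone agrees, it's probably the preps or earlier differences in start day, so run 1 nM to 1 µM to find a plateau dose and compare treatments within each prep.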